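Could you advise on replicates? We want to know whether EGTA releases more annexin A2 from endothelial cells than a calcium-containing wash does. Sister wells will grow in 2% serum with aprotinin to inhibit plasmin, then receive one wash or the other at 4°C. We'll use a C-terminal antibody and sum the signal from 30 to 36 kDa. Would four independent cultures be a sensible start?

I first wondered about the lone inhibitor, because shutting one route can leave another delivering much the same product. In bacteria engineered to insert phosphoserine, ordinary amino acids can substitute for it and keep protein yields deceptively high.

Your cultures may well have such a substitute. A chymotrypsin-like activity, probably from serum, can make most of the 33 kDa form, which resembles plasmin's fragment. Keeping the protein whole takes chymostatin plus α2-antiplasmin.

That matters only if the answer depends on the protein's length or on who cut it. Your antibody sees the clipped forms, your sum includes them, and both washes start from identically cultured cells. Start with four cultures as planned, keep exposures in the linear range, and compare the paired totals.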